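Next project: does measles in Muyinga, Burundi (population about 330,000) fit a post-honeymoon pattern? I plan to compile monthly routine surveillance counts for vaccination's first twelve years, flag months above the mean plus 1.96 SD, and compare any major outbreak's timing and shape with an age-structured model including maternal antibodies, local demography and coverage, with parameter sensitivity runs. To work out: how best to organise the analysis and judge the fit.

I'd start from what the hypothesis predicts: vaccination suppresses transmission, unprotected children accumulate during quiet years, and an outbreak follows with more older cases. Roughly 15,000 annual births, with an illustrative 60% coverage and 85% efficacy, leave about 7,000 children unprotected each year. A rebound within twelve years is therefore plausible.

I wonder about the threshold, because early epidemics and the rebound itself inflate the mean and SD. That could hide small outbreaks, but a major one should still stand out, and I can compare the model with the full series regardless.

Reporting changes could also imitate a rebound. However, they would need to produce a severalfold rise and fall over months, which is unlikely and can be checked against the number of reporting clinics.

Finally, measles could fade out in a population this size, making timing depend on reintroduction. Muyinga has populous neighbours, so I'd expect modest delays, which importation in the sensitivity runs can cover.

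I'd go ahead, first plotting counts alongside coverage and reporting completeness, then reconstructing susceptibility by birth cohort. I'd run the model to its prevaccination pattern and introduce the recorded coverage, without tuning it to the outbreak. I'd judge fit on the quiet period's length and depth, outbreak timing to within roughly a year, duration, relative peak height and any available age data, giving absolute counts less weight because of underreporting. Agreement across plausible parameters, without needing a collapse in coverage or vaccine efficacy, would support a post-honeymoon pattern.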